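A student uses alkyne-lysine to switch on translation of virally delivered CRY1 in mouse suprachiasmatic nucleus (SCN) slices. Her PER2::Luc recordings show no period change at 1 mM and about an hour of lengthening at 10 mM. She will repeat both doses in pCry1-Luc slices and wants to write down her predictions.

**What should she predict at 10 mM?**

She should predict about two hours. PER2::Luc modifies a binding partner of CRY1, whereas pCry1-Luc leaves PER2 native, and copying the fusion line's response risks underestimating by nearly half.

**Will 1 mM stay inactive?**

It probably will not. She should add 0.7–1 h and keep that dose, because multiplying zero misses a lower threshold.

**How firm are these predictions?**

They are provisional, since evidence is limited and altered binding is unproven. Piloting both lines with one virus batch will check them.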